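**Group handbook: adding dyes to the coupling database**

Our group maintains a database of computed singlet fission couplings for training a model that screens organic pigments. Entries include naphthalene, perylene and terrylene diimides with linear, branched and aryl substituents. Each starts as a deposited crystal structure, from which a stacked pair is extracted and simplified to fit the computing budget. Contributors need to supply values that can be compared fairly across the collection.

1. **Before simplifying, find chain atoms close to the partner's π core and keep the chain through them.** Retain at least ethyl for contacting alkyl chains. In perylenediimides, especially with large long-axis and small short-axis slips, these contacts can alter couplings up to about twofold.
2. **Preserve the deposited slips, spacing and chain orientation.** Relaxing the cap can swing it out of contact.
3. **Validate each entry with contacts against its full substituent.** Compare couplings at one affordable level and extend the cap until they match. Unchanged excitation energies cannot validate a coupling, and hydrogen can match methyl because both miss the contact.
4. **Test other cores, branched chains and aryl groups separately.** The ethyl guideline rests on limited perylenediimide calculations.
5. **Include charge-transfer mixing in both states and examine both excitons.** Otherwise, you may greatly underestimate the coupling.
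6. **Record the remaining truncation error, and apply no blanket correction.** Chains raise some couplings and lower others, so entries can be ranked only when their difference clearly exceeds that error.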